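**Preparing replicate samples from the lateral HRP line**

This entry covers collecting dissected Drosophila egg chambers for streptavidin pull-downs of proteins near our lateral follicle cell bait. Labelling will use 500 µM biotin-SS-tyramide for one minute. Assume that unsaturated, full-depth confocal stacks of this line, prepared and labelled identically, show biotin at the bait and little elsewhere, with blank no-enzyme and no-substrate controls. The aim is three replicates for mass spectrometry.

1. **Keep the stated conditions.** Apical and lateral HRP baits in follicle cells can label mainly the distant basement membrane, which calls for less substrate or time. Full-depth stacks would reveal that pattern. These place the biotin at the bait, leaving nothing to correct.
2. **Dissect as for the imaged samples.** The images vouch for this bait in this preparation, so use the same line and handling throughout.
3. **Load with 500 µM substrate for 30 minutes, then give 1 mM hydrogen peroxide for one minute.** Quench promptly, because consistent timing keeps replicates comparable.
4. **Wash, lyse and capture without disulfide-reducing agents.** Washing removes free substrate that would compete for the beads, and the linker must stay intact until elution.
5. **Carry both controls through the pull-down.** They identify proteins recovered independently of the reaction.
6. **Treat enriched proteins as candidate neighbours.** Confocal overlap locates the label without demonstrating binding. Submit all three replicates with the standard labelling.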